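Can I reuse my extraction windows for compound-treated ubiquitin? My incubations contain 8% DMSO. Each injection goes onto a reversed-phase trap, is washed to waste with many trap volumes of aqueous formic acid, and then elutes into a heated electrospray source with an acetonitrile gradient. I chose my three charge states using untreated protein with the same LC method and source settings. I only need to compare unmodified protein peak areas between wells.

Yes, keep them. Windows need rethinking when DMSO is sprayed together with the protein, because roughly 5–15% can lower charge even after acid unfolding, by about two or three charges near the top of that range. That effect varies between laboratories. Here, however, your wash sends the DMSO to waste before the protein elutes, so treated and untreated protein reach the source in the same solvent. Extract your usual three states and sum their areas. A glance at one treated well's full spectrum will confirm that the envelope sits where you expect.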